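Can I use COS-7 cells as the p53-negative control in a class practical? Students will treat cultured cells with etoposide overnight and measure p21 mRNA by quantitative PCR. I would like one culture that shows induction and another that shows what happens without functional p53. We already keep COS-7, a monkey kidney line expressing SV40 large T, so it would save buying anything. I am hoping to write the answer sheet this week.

Try the treatment yourself before writing the answers. Large T does not guarantee a flat p21 result. Mouse fibroblasts immortalized with it strongly induce Cdkn1a, the p21 gene, when their telomeres are uncapped by TRF2 deletion. The broader p53 target set rises too, and the cells stop growing. My own view is that so much damage signaling activates some p53 even with large T around. Whether an overnight drug treatment does anything similar in your monkey cells is something to find out at the bench.

Here is the pilot I would run.

1. Prepare etoposide-treated and solvent-only COS-7 cultures in triplicate, using the dose and timing intended for the class. Treat your responsive line alongside them.

2. Harvest while the damage is present, and confirm it in spare wells, for instance by gamma-H2AX staining. Otherwise an ineffective treatment could pass for an inactive pathway.

3. Measure CDKN1A, MDM2 and GDF15 with primers validated for African green monkey. Use all three, since p21 alone responds to many kinds of stress.

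4. Subtract the reference gene's Ct from each target's Ct, then subtract the corresponding mean for solvent-only cells of the same line. With efficient primers, the fold change is 2 raised to the negative of that value. The comparison that matters is treated against untreated COS-7, as a line can express less p21 than another and still induce it well.

If the three genes climb together, COS-7 is unsuitable as your negative control. That outcome would show responsive targets, without telling you that p53 is fully functional. If they stay level, you can describe the cells as unresponsive under those conditions, and use primary cells for any exercise on the normal p53 response.

Run the pilot this week, and if the targets rise, borrow a verified TP53 knockout and its parental line for the class.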